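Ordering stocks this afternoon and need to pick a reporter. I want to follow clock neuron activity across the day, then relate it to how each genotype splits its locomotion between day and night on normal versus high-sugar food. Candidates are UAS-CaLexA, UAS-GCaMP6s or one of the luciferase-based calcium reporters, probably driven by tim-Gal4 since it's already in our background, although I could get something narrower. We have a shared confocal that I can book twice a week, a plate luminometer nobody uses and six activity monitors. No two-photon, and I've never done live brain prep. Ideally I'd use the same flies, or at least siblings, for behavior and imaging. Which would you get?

I'd get the luciferase version of CaLexA (CaLexA-LUC), with a narrower driver. It follows intact flies for days, needs no dissection and uses the instrument you can have to yourself. tim-Gal4 also drives in eyes and glia, which would swamp the neurons in a whole-fly reading. Order Clk856-Gal4 for clock neurons generally, plus Pdf-Gal4 and Clk4.1M-Gal4 for the ventral lateral neurons and DN1ps, since groups peak at different times. Check that the reporter stock includes the LexAop-luciferase, as you may need to request or combine components.

1. Check that the luminometer can run repeated reads for days near 25°C, and that the plate can sit in your light cycle between reads. Without that, you'll be recording in constant darkness.

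2. Entrain flies for three days, then load them into alternate wells of a white 96-well plate, on food with about 15 mM luciferin, under a clear seal with air holes. Read every 30 to 60 minutes for four or five days, discarding the first.

3. Run siblings in the monitors on matching food, 32 per genotype and diet. Six monitors will cover an experimental genotype and two controls on both diets. Keep the driver and reporter the same across the genotypes you compare, because with tim-Gal4 even a protein like luciferase can shift the day/night split. Narrower drivers may or may not do this, so check your reporter flies against both parents in a pilot run.

4. Include driverless flies for background and a Gal4-driven plain luciferase control on each diet. High sugar changes feeding and therefore luciferin intake, so compare phase and normalized waveform rather than raw brightness.

Add standard GFP CaLexA to today's order as your fallback. It's the better choice if the luminometer is unsuitable, the signal is too dim or you need to identify individual cells. You can take the very flies from the monitors, fix them every four to six hours and image in batches during your confocal slots. Both versions integrate activity over hours, so expect a lag relative to behavior.

I'd skip GCaMP6s. It's best for fast responses, but a daily profile would need live preparations and far more microscope time.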